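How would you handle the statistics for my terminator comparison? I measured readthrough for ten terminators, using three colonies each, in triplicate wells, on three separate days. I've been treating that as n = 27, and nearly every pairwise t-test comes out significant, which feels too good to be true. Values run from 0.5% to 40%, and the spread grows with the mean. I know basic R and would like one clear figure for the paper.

Your suspicion is right: wells from one colony aren't independent, so n = 27 makes the p-values too small. Average the triplicate wells, then log-transform readthrough, since the spread grows with the mean.

With one row per colony per day, load lmerTest and fit `fit <- lmer(log(readthrough) ~ terminator + day + (1|colony) + (1|terminator:day), data = d)`. Make day a factor and give every colony a unique ID. If you picked fresh colonies each day, drop the colony term. Then `emmeans(fit, pairwise ~ terminator, type = "response")`, from the emmeans package, gives fold differences with Tukey correction for all 45 comparisons.

If the model gives you trouble, average the logs to one value per terminator per day and use `aov` with terminator and day, followed by `TukeyHSD`. Across an 80-fold range, plenty of differences should survive either way.

For the figure, rank the terminators along the x-axis and put percent readthrough on a log y-axis. Show each one's nine colony means, coloured by day, with the model's geometric mean and 95% confidence interval on top. Skip the stars and spell out the replication in the legend. Check your lowest values against a non-fluorescent control too, because terminators at the detection limit can't be ranked reliably.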